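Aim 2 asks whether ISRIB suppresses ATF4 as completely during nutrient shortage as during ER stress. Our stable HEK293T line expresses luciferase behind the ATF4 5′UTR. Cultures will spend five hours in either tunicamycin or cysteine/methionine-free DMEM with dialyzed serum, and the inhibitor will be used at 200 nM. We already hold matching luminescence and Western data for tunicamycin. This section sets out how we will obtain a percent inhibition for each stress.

The usual analysis would treat the reporter as validated and compare luminescence across the stresses. That could make two different outcomes look identical. ISRIB essentially blocks both reporter and protein after tunicamycin, but without cysteine and methionine it can abolish reporter induction while removing only part of the induced ATF4. We will therefore calibrate against the protein within each stress.

1. We will prepare untreated, tunicamycin and starvation cultures, each with and without ISRIB. Sister wells will be lysed for luciferase and ATF4 blotting at five hours. Bands will be quantified within the linear range and corrected for loading.
2. We will tabulate reporter fold induction before converting anything to percentages. Starvation tends to induce it weakly, and losing a small signal is poor evidence that the response is gone.
3. For each stress and readout, we will compute 100 × (S − I)/(S − U), with S the stressed signal, I the stressed signal with drug, and U the untreated signal. Estimates whose denominator is close to replicate scatter will be marked unreliable.
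4. Reporter and protein values will occupy separate columns. The protein column will answer Aim 2.

A full block under tunicamycin will establish that the compound is active. Phosphorylated eIF2α should persist, since ISRIB acts downstream of it. If ATF4 remains under starvation, we will titrate ISRIB to look for a plateau and measure ATF4 mRNA and protein decay, neither of which the reporter captures. A luciferase without the upstream open reading frames will test whether amino acid shortage limits synthesis generally.

We will assume no correction factor. The mismatch has no established cause or size, and it is known from one line at one dose, where different collection times may have contributed.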